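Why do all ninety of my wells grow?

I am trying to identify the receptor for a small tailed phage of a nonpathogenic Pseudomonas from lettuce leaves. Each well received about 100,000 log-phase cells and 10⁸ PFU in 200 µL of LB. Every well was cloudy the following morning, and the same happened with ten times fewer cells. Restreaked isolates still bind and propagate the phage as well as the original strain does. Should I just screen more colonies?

More colonies are unlikely to help. Too many cells per well would give resistant survivors, whereas yours behave like the parent. That points to growth conditions, perhaps because exponential cells in LB expose too little receptor to be killed efficiently.

The key step is to get the parent to clear. Track 10⁵ CFU/mL for 24 hours, with and without phage at MOI 1, in LB and in MOPS plus 20 mM acetate, calcium and iron. Oxygen limitation with nitrate is another option if your strain grows that way. Pick conditions giving visible lysis and a small infected/control curve area ratio. Experience varies between labs, so verify this on your isolate.

Keep those conditions for everything, including starter cultures and final tests. Repeat your ninety wells, allowing 36–48 hours in minimal medium. Adjust the cells per well, N, until the number of clear wells, K, is 20–80. Mutant frequency is −ln(K/90)/N.

Streak independent survivors three times, confirm resistance and sequence with the parent. Receptor mutants should leave nearly all phage unbound, and complementation should reverse that.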